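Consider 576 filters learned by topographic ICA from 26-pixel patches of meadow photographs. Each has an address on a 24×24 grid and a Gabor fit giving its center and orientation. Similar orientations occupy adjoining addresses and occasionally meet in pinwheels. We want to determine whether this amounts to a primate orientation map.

In primates, orientation varies smoothly with cortical position, which maps smoothly onto visual position. Hence similar orientations should cluster in visual space. The model assigns addresses by correlated energy, allowing distant addresses to share a visual position. Grid clustering therefore does not imply visual clustering, and we must plot well-fitted units at their centers, unsmoothed, and judge that map.

To quantify it, take one of K equal orientation ranges, containing M units. Divide the patch into B ≈ M equal bins, each holding a fraction p of those centers. A regular lattice gives 1/B per bin, so the divergence from it is

D = Σ p log(p/(1/B)) = Σ p log(pB),

with empty bins contributing zero. Domains concentrate centers and raise D. Chance also makes D positive, so compare it with 10,000 uniform random M-point sets, for every class at K = 4, 5 and 6.

Typical values show no detectable domains, while the lowest 5% indicate the opposite of clustering. Expect one of these outcomes. Because uneven placement also concentrates centers, high values require a control that shuffles orientations among fixed positions.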